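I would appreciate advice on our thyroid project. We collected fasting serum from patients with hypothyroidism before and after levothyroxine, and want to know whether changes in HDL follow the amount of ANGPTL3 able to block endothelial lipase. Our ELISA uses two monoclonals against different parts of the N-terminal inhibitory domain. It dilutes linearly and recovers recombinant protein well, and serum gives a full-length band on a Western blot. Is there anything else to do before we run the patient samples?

Yes, you need an assay for trimers. ANGPTL3 must trimerise to inhibit this lipase. Recombinant protein mostly does, but the main serum form appears to be full-length monomer, which carries both of your epitopes. Expect your ELISA to exaggerate the active pool more than twofold. Linearity, recovery and a denaturing blot cannot detect that problem.

First, choose one of your clones and use it on both sides, with one portion biotinylated for capture and another labelled for detection. Once a monomer is caught, it has no site left for the detector. Your N-terminal clones are sensible candidates, since that domain remains an active trimer after cleavage.

Second, check your wild-type standard by blue native PAGE or mass photometry. For intact trimer, nM equals ng/mL divided by 190.

Third, pass a serum pool through Superdex 200 and test the fractions with both assays and one for ANGPTL3/8. The new assay should give a single early peak, just ahead of ANGPTL3/8. Your existing ELISA should also reveal a bigger, overlapping monomer peak.

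Fourth, fractionate serum spiked with wild type and, separately, with the trimerisation-defective L124A mutant. The former should enlarge the trimer peak. The latter should enlarge the second total peak and hardly affect the new assay.

Fifth, confirm the monomer by immunoprecipitation and blue native PAGE. Column markers mislead because it elutes early, probably attached to another protein.

Sixth, run purified ANGPTL3/8, which contains two ANGPTL3 chains. Correct for any signal or switch clones.

Then analyse HDL against trimer concentration, and also report total, ANGPTL3/8 and the trimer-to-total ratio in the same units. Evidence for monomer predominance and a steady ratio comes from few healthy people, so measure the ratio at both visits. Monomer inactivity is inferred from mutants in vitro, your assay will include larger oligomers, and neither concentration can be translated into percentage inhibition in a patient.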